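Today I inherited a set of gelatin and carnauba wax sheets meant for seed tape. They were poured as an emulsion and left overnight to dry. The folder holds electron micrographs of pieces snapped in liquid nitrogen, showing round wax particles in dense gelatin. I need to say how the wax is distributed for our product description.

I can't write "dispersed" yet. These micrographs mainly record relief, so wax layers could merge visually with the gelatin. The particles prove only that some wax stayed inside. I'll recast with Sudan III in the wax and look for colored bands in cross-sections by light microscopy, using a wax-free sheet for comparison. I'll also image both faces by electron microscopy, since wax can accumulate underneath despite its buoyancy. Bands plus particles would mean partial stratification. Evidence for hidden layers is limited, so my sheets may prove dispersed, provided the color runs throughout and both surfaces agree.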